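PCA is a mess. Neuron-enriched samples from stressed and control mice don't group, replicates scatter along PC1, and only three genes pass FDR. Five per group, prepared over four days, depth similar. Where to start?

Start by finding out what PC1 represents. My best bet is prep day or variable neuronal purity, either of which can swamp a modest stress effect. Using variance-stabilized counts, color the PCA by day, then by processing order, RNA quality, sex and cage, and read the top 50 loadings at each end.

If samples group by day, check how the conditions were distributed. With both groups represented on each day, fit ~ day + condition on raw counts in DESeq2, using batch-corrected values only for plots. If stressed and control mice were prepared on separate days, no correction can separate the two effects.

If the loadings are glial or vascular, purity is varying. Magnetic negative selection can let endothelium or oligodendrocytes through with adult neurons. Compare Snap25 and Rbfox3 with Plp1, Aqp4, Cx3cr1 and Cldn5. Add one contamination score as a covariate, provided it doesn't track condition. Ten samples won't support much more.

If Fos, Jun, Egr1 and Hspa1a dominate, suspect dissociation, and compare against processing times. Be careful about adjusting this away, because real stress affects some of the same genes. If PC1 instead follows mitochondrial fraction, duplication, genes detected or 3' bias, suspect damaged cells or low input. Exclude samples only for independent QC failures, and check Xist and Ddx3y for swaps if you used both sexes.

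Then filter low counts, refit and inspect the p-value histogram. A peak near zero suggests real signal with limited power, and ranked gene set testing may recover it. If PC1 remains unexplained, try one or two SVA factors. Three hits can also be the honest result at five per group, and real effects needn't separate on PCA.

If you repeat it, confirm the stress worked by corticosterone or behavior, aim for eight to ten per group, balance each day, collect at a fixed hour and add actinomycin D during dissociation. If you use a non-neuronal depletion cocktail, check purity and yield in a pilot, since both vary between labs. Try CD31 MicroBeads alongside the anti-biotin beads if endothelium persists, or prior anti-O4 depletion if oligodendrocytes do. If RNA is scarce, use one low-input library method throughout. Sorted nuclei from snap-frozen tissue are the fallback if purity stays erratic.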